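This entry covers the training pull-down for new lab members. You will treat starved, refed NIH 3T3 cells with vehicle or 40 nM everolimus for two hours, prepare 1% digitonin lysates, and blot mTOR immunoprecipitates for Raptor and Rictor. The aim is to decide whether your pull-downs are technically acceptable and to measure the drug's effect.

Normalize both partners to precipitated mTOR, and never use Rictor as the fixed reference.

1. Probe every IP for mTOR to judge capture. Everolimus lowers both partners here, so faint Rictor does not mean failure.
2. Divide each treated partner/mTOR ratio by its vehicle counterpart, because dividing by Rictor understates Raptor loss.
3. Assess signaling from input phospho-S6 and phospho-AKT S473, because AKT phosphorylation persists despite the Rictor drop.
4. If mTOR falls in step with its partners, troubleshoot capture and extraction. If mTOR holds, accept the IP and report reduced recoverable association.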